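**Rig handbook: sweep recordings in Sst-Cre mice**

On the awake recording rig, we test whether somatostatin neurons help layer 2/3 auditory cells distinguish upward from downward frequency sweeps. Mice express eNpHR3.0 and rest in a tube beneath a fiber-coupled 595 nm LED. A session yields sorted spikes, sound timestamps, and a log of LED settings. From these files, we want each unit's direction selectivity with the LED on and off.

These spikes come from a network whose recurrent excitation is held stable by inhibition. Remove too much, even while testing the LED, and sound responses can vanish and activity can turn irreversibly bursty. Later trials may then show little light effect because both conditions are compromised. Steps 2 and 6 matter most.

1. **Record before switching on the LED.** Save spontaneous activity and reference sounds, since you cannot recover this baseline later. Expect sustained firing. Quiet stretches with bursts can also signal bleeding, drill heat, or repeated insertions.

2. **Start dim and stop early.** Deliver brief pulses in silence and keep the first intensity that clearly raises firing. Exploring higher settings risks the state you came to measure. Around 1–3 mW/mm² at the surface may suffice, but titrate every mouse.

3. **Measure the effect.** Accept a population increase of 25–100%, using 100 × (on − off)/off. Match this value when comparing interneuron types, because matching brightness does not match silencing.

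4. **Interleave the trials.** Turn the light on 500 ms before each illuminated sweep and off 300 ms after it ends. Cover about 5–40 octaves/s, since cortex seems to contribute less at extreme speeds.

5. **Compute selectivity.** Light raises background firing, so subtract each condition's own 200 ms presound baseline. Zero any negative responses, then compare |U − D|/(U + D), with U and D the upward and downward responses.

6. **Confirm that the cortex is unchanged.** Compare light-off rates, burstiness, and sound responses with step 1, both after calibration and at the end. Evidence for lasting disruption is thin and labs' findings differ, so only this check tells you about your preparation.

7. **Read nulls cautiously.** After a persistent shift, or strong light with no earlier baseline, repeat gently in a fresh mouse before considering more power. Even healthy recordings should retain some selectivity, and partial suppression can miss a contribution.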